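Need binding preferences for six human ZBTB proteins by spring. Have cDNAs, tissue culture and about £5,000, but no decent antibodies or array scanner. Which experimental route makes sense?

I'd use HT-SELEX with tagged proteins, which needs neither specific antibodies nor a scanner. First check Codebook, CIS-BP, JASPAR and ENCODE, as some of your six may already have good motifs.

Clone each as an N-terminal GFP fusion in an SP6 vector and express it in wheat germ extract, allowing 5 µl of reaction per selection per round. Although you have tissue culture, C2H2 arrays like these tend to yield motifs more often from wheat germ than from human cell lysate. Capture on anti-GFP protein G beads or GFP nanobody beads, following the fluorescence to confirm recovery, though only motif enrichment shows that a preparation works. Make both full-length and zinc-finger-only versions, since BTB dimerisation can influence site preference but full-length proteins can be poorly soluble.

Use a library with 30 to 40 random bases and run four rounds in duplicate, with poly(dI-dC) competitor, about 50 µM zinc and no EDTA. Include GFP alone and a positive control such as ZBTB7A, then sequence the input and every round to a few hundred thousand reads each. Allow roughly £1,000 for cloning and oligos, £1,500 for extract, beads and reagents and £1,500 for sequencing, leaving £1,000 for repeats. Three months is realistic.

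Expect some failures. For those, try the same fusions on fragmented genomic DNA, which suits long motifs. Unamplified DNA also retains methylation, which matters for ZBTB33, ZBTB4 and ZBTB38 and is lost during SELEX PCR. Expression in HEK293T cells may rescue proteins that need mammalian partners or modifications. If you mainly need cellular targets, anti-GFP ChIP-seq is the better choice, although six proteins with replicates would stretch your budget.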